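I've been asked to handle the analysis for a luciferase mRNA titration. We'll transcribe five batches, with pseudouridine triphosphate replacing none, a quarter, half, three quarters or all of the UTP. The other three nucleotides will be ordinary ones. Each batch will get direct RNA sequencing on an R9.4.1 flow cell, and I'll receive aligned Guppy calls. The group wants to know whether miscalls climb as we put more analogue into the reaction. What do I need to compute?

My first thought is to pool mismatches by reference base and plot the U rate against dose. Is there any reason to distrust that?

There would be if I were using the plot to discover which base was modified. With this pore and caller, biotinylated cytidine pushes up errors mainly at U, just as pseudouridine does, so a U rise can't identify the carrier. For that job I'd normalize each position to unmodified controls and compare the bases at the two ends of the ranking, remembering that this can mislead for 2′-O-methylation and is supported by just one heavily modified synthetic template.

But we're mixing these reactions ourselves, and pseudouridine is the only analogue going in. Its pooled signal falls on the correct base and grows with dose. I have nothing to identify.

For each batch, then, I'll sum the mismatches over all reference U positions and divide by the matches plus mismatches at those positions. The batch without analogue gives my baseline. I'll plot that pooled rate against the fraction supplied.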